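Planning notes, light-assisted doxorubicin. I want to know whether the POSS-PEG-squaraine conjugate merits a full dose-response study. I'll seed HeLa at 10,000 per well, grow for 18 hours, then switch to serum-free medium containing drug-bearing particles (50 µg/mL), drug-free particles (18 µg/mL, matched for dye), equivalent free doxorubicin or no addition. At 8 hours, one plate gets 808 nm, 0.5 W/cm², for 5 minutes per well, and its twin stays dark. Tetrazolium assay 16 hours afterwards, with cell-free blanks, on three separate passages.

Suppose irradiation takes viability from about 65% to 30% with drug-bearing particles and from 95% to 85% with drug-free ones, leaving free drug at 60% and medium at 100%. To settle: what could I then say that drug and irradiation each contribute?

The dye-matched, drug-free particles leave 95% viability in the dark. Carrier toxicity would have to be substantial to inflate the apparent effects of drug and light, and five points cannot explain losses of 35 and 70. Irradiation alone does nothing to medium controls or free drug, so its effect requires the particles.

Relative to carrier, the conjugated drug leaves 65/95, or 68%, in the dark. That is a loss of about a third, close to free doxorubicin's 40%. Irradiating the carrier leaves 85/95, a loss of about 11%. If these acted independently, irradiated drug-bearing particles would give 65% × 0.89, or about 58%. The observed 30% is roughly half that.

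I could therefore say that the drug has a moderate effect, irradiated carrier has a small one, and together they exceed independent action at this dose. Heat could be improving release, uptake or drug sensitivity, which these data don't distinguish. If the gap holds across the three passages, the conjugate merits the full dose-response study.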